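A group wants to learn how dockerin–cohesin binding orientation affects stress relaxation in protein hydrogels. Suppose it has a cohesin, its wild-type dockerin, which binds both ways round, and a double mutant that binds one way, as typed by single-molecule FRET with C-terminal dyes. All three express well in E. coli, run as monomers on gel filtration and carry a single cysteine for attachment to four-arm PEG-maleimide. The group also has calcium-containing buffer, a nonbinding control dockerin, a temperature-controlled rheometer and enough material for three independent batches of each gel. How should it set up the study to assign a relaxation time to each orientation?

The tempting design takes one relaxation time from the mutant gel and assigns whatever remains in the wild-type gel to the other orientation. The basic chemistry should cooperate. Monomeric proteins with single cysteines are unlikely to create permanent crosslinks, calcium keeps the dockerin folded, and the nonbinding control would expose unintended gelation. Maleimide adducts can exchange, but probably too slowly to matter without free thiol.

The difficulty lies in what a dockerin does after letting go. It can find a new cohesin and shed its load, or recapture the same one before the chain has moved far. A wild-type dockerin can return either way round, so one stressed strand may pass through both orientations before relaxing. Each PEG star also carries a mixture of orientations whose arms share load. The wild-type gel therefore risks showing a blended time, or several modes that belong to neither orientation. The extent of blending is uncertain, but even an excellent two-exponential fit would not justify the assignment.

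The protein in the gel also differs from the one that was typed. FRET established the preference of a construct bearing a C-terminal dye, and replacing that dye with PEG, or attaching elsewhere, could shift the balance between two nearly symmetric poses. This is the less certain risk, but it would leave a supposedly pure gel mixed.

What measurement could expose such a mixture? It must separate the effect of the mutations from that of the dye, which repeating FRET with the same label cannot do. The dye has different neighbors in each pose and might suppress one that the mutations only weaken. Two wild-type peaks do not exclude that, so the unlabeled mutant's proportions remain unknown.

The group should make a complementary mutant in the other dockerin repeat, then type both mutants and wild type without dyes before casting gels. Single-molecule pulling through the attachment cysteines would serve, provided the orientations give distinguishable traces. Including the labeled double mutant would show whether the dye shifts the balance. It should then measure small-strain relaxation in three batches of each gel at matched concentration, stoichiometry, calcium and temperature. Only a variant that binds essentially one way without dye supplies a network relaxation time for that orientation. Any other should be reported as a mixture, with its measured fractions.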